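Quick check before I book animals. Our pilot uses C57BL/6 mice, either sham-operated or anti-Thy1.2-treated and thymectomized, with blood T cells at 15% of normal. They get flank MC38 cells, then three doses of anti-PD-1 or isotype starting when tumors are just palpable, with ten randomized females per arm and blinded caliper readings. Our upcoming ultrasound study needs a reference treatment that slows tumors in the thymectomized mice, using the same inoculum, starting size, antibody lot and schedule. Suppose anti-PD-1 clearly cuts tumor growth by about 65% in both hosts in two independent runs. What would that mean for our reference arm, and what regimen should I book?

It is natural to hesitate over the T cell count, because anti-PD-1 works through T cells and these mice have only about one seventh of the normal number in their blood. Blood holds just a few percent of the body's T cells, however, and the survivors can multiply. Three divisions give an eightfold increase in a responding clone, which takes only a few days. A low count can therefore leave enough cells to restrain a small tumor, though laboratories' results on this are mixed, and your supposed result tests it directly.

Next, compare the effect with the noise. A 65% reduction leaves treated tumors growing about a third as much as controls. If variation between mice is around 40% of the control mean, ten per arm gives a standard error on the difference of about 18 percentage points. Your effect is between three and four times that, and it appears twice. Randomization and blinded readings also make biased allocation or measurement unlikely explanations.

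Could surgery or depletion itself have changed tumor growth? It could, but thymectomized mice given isotype share those effects, so the comparison within that host still isolates anti-PD-1. Similar percentages in the two hosts do not show that the mechanism is identical, or that T cells are dispensable. Fortunately, a reference treatment only needs to slow tumors reliably.

Finally, a limited T cell pool might be outpaced by a larger inoculum or a later start. You are keeping both the same, along with the antibody lot and schedule, so the pilot covers the conditions you need.

That result would validate anti-PD-1 as your reference in thymectomized mice, and I would be confident using it. Book the pilot regimen unchanged: three doses at the same dose and spacing, starting when tumors are just palpable, with ten randomized females per arm and the matching isotype control.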